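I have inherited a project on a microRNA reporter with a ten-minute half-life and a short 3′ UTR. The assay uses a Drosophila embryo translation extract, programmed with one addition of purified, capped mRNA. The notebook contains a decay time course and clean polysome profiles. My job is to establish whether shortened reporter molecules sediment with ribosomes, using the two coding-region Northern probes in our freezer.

Simply arresting ribosomes and fractionating can miss fragments when transcription continually renews the intact RNA. In that situation I would first stop synthesis for one half-life. But this extract receives its reporter once, so nothing renews it, and actinomycin D would serve no purpose.

I will follow the ordinary procedure, adding emetine about ten minutes into decay, when roughly half the full-length RNA remains. Then I will run the gradient and look in the polysome fractions for shorter species recognized by the 3′ probe alone.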